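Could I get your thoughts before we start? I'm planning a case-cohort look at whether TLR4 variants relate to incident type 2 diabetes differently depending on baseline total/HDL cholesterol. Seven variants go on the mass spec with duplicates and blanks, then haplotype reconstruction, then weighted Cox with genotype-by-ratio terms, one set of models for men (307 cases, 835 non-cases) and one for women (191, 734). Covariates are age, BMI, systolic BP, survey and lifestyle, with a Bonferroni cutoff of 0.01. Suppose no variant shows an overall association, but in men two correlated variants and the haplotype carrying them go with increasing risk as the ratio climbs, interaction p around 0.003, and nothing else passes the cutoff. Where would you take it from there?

I'd read that as one TLR4 signal in men whose association with diabetes strengthens as the ratio rises. The two correlated variants and their haplotype are largely the same evidence, and a null overall association fits, since effects at low and high ratios can average out.

Could splitting by sex have produced it? Splitting doesn't bias the estimate within men, but it does give you two chances at a hit. You've planned the split in advance, though, and even halving your cutoff to 0.005 leaves 0.003 passing. A weaker pooled result wouldn't refute it, because pooling would dilute an effect present mainly in men. With only 191 female cases you could also miss a real interaction, so calling it male-specific would need a genotype-by-ratio-by-sex test.

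The reading in men holds. I'd plot the genotype hazard ratio across the cholesterol ratio with confidence intervals, show the women's estimates alongside, and then seek replication in an independent cohort with the variant, model and direction fixed beforehand.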